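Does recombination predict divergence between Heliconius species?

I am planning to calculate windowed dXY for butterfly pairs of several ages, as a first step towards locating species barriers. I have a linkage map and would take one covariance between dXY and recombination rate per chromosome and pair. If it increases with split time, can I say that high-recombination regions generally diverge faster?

That reading could get the direction wrong for chromosome interiors. On one great ape chromosome, covariance is positive and climbs with split time, yet the middle half alone gives negative, falling values. Labs disagree in their findings, so test your butterflies.

Fit covariance against split time with and without each chromosome's outer quarters. Bootstrap genomic blocks, sharing draws across pairs, and try a second trim. Call it a reversal only if the overall slope's interval is entirely positive and the interior intervals entirely negative. Put both slopes in your paper before discussing barriers.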